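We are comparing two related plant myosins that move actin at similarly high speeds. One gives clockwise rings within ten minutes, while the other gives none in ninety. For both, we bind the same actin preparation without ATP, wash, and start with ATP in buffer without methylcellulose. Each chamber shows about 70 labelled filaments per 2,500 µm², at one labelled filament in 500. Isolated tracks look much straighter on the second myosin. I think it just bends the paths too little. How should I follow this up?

Rings arise when a motor steers filaments consistently to one side and collisions gather them into a shared circular path. Their absence can mislead when actin is crowded or left unwashed, since filaments may then remain in flow-aligned streams even on a suitable motor. Your washed chambers hold 70/(2,500 × 0.002) = 14 filaments/µm², a moderate density at which your first myosin performs well. Your reading is therefore the natural one, and you can proceed with an ordinary comparison of curvature.

1. Prepare chambers for each myosin with labelled actin sparse enough that tracks seldom cross. Match the buffer, temperature and filament lengths.

2. Increase each motor's loading until curvature stops changing. This separates a motor that turns filaments weakly from one that merely coats the glass poorly.

3. Trace smoothly moving filaments in several independent chambers. For each, divide the signed change in heading by the distance travelled to obtain κ in degrees/µm. Keep the sign so that random left and right turns cancel in the average.

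4. Convert the magnitude of each mean into a circle diameter using 115/κ µm. For illustration, 20 degrees/µm corresponds to about 6 µm, whereas 2 degrees/µm corresponds to nearly 60 µm. Treat these as rough lower estimates of ring size, and check that your field could contain such a ring.

5. Repeat the ring assay at each motor's plateau loading, keeping your present actin loading and wash. Record from ATP addition for 15–20 minutes with little illumination. After ten minutes, count rings that remain in place and rotate in the direction of single-filament curvature.

If the second myosin still curves weakly and makes no rings, report both findings for these conditions. Close relatives can differ greatly in curvature. There is no established minimum curvature for ring formation, so present it as the likely explanation without claiming a threshold.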